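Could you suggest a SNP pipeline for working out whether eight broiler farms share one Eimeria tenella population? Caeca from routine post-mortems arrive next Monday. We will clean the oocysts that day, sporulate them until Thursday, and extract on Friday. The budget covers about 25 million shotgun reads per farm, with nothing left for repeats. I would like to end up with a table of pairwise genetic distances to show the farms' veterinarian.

Postpone Friday's extraction, or you may have too few parasite reads to call any SNPs.

Hold the cleaned oocysts, shaking, in 2% potassium dichromate at room temperature for about five weeks. Contaminating DNA probably breaks down meanwhile, and nuclear depth can climb from below 1× into a usable range. Sporulation alone brings little of that gain, and waiting costs no meaningful organellar reads.

The best duration is uncertain, so look for a plateau in parasite nuclear copies per nanogram by weekly qPCR. Then wash, extract, sequence, and calculate distances from sites well covered on every farm.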